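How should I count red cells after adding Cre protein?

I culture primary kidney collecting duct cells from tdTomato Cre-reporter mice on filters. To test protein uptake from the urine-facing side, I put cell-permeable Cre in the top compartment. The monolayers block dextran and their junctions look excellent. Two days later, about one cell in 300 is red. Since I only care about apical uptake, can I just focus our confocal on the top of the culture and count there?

That could bias your count badly. Primary cultures can carry unpolarized cells on a perfectly sealed sheet. They meet Cre first, and your chosen plane would favor them. At one in 300, they might explain every positive.

Stain nuclei, ZO-1 and E-cadherin, mount with a spacer, and acquire complete stacks in preselected fields with steps of 1 µm or finer. Define the monolayer without looking at red. Then check each red cell in both XZ and YZ. Does it share the junctional belt, with its nucleus among its neighbors', or does it rest above the belt on other cells? Keep those tallies apart, with a third for doubtful cases. Your answer is 100 × red cells in the sheet / all cells in the sheet. Aim for about 100 such red cells for ±20% relative precision.

A cell could also take up Cre in the sheet and be pushed out afterward. Before calling the upper ones artifacts, see whether untreated filters carry as many overlying cells, fix some filters earlier, and look for red cells in apical rinses. The artifact rests on qualitative evidence from virus work, so your protein may really enter apically.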